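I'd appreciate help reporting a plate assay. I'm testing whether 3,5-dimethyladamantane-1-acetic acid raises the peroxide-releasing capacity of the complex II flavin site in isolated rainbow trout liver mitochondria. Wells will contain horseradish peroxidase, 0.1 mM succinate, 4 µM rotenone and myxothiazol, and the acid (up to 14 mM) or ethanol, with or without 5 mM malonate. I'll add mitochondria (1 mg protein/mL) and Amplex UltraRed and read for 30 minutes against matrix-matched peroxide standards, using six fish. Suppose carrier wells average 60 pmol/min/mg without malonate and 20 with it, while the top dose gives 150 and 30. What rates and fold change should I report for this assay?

Rotenone and myxothiazol block electron exit through complexes I and III, so low succinate keeps the complex II flavin reduced and able to release peroxide. Malonate blocks that site, making the malonate-sensitive rate your measure. The inhibitors do favour emission there, but that is how capacity is defined, and carrier and acid wells share them.

Report 40 pmol/min/mg for carrier (60 minus 20) and 120 for the top dose (150 minus 30). That is a threefold increase in complex II flavin site capacity, or an extra 80 pmol/min/mg. Do the subtraction within each fish, and give the paired comparison with its confidence interval across the six fish.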